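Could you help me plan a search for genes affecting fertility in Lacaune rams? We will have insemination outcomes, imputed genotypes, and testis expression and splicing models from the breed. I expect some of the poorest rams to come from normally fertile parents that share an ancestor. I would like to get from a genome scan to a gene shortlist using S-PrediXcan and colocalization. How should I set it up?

That family pattern suggests recessive loci, which additive scans can miss. In Brown Swiss bulls, recessive statistics yield extra fertility candidates despite dosage-based models. In sheep, test that by comparison.

Scan additively, then test each homozygote against the remaining genotypes. Keep each variant's more significant recessive result, flipping reference-homozygote signs. If recessive peaks are stronger, run both inputs through both tools. Check extra genes by repeating the scans, selection and S-PrediXcan on simulated null traits preserving relatedness, with empirical thresholds if inflated. Shortlist colocalizing survivors as candidates.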